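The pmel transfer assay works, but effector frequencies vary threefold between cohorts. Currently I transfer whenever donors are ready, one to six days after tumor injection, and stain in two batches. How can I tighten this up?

Fix the transfer day first, as it's the likeliest source of your spread. A day after injection, dying tumor cells probably activate dendritic cells and inflate the effector response. Within a week, melanoma seeded in the lung can still activate naive CD8s, yet few go on to make IFNγ. This varies between models and may not hold for gp100 or your tumor site, so plot existing results against transfer day, marked by staining batch, to see which matters more.

Choose the donors before injecting tumors, and schedule everything from there. I'd transfer on day 6 or 7, randomizing by size if tumors are palpable, then harvest at a fixed interval, such as five days later. Effector frequencies may settle at your low end, so check dye dilution to confirm the cells responded. Use day 1 transfers as a positive control, since they can overstate priming even for minimal disease. Keep the dose constant, counted as live CD8 and Vβ13 positive cells, and pool donors of similar age. Check CD44 and CD62L each time if you're transferring naive cells. If donor supply is unpredictable, freeze one large batch and use it for every cohort, after checking recovery and function.

Then stain everything together with one master mix. If two batches are unavoidable, split every group across both, match the stimulation times, and include an aliquot of the same frozen reference cells in each. A shifting reference points to staining or acquisition.

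Should the variation persist, standardize tumor passage and compare absolute pmel counts as well as percentages. Some cohort effect will remain, so keep controls in every run and include cohort in the analysis.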